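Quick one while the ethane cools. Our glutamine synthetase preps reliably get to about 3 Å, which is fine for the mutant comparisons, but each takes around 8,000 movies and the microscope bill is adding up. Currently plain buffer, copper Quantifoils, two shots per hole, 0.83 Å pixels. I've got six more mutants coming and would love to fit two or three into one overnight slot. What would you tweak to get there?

I'd first find out how few movies you need, because with glutamine synthetase's high symmetry, 8,000 is probably well beyond the point of diminishing returns. Reprocess random sets of 1,000, 2,000 and 4,000 movies from an existing run, with symmetry and CTF refinement, and inspect the density at the sites you care about. If 2,000 to 2,500 will do, three mutants already fit into roughly your present movie budget.

For the grids you're freezing now, keep the buffer and add a grid or two at 1.5 to 2 times the usual concentration, unless the holes are already crowded. More good particles per image is the cheapest gain.

At the microscope, I'd change these, in order:

- Use beam-image shift collection (AFIS in EPU, or multishot in SerialEM) if you aren't already. It can double throughput or better, often reaching 300 to 600 movies an hour with a modern detector. Refine beam tilt by shift group afterwards.
- Go to about 1.05 to 1.1 Å per pixel. You get 60 to 75% more area per image, and Nyquist at about 2.2 Å is comfortable for a 3 Å map. Keep the dose near 40 to 50 electrons per Å², and check that longer exposures or a wider beam don't cancel the gain.
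- Add shots per hole if they fit. With fringe-free illumination, 2 µm holes can often take three or four.
- Screen beforehand and queue the grids with multigrid collection, allowing about half an hour per exchange and setup. Live processing tells you when each has enough.

If the subsets deteriorate quickly, check the orientation distribution. These ring assemblies can favour a few views, in which case a little detergent with more protein, or a 20 to 30 degree tilt, may help more than extra movies. UltrAuFoil grids are also worth trying for their lower motion.

Book two mutants for the first night, then move to three once you know the timing.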